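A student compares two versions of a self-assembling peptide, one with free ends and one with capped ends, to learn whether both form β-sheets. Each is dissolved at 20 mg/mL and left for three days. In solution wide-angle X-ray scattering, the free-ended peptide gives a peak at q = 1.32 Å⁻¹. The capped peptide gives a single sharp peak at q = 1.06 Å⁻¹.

Question 1. Has capping abolished the β-sheets?

Answer. These data cannot decide. From d = 2π/q, the spacings are about 4.8 and 5.9 Å, so packing has changed. Because reflections depend on the whole lattice, β-sheet fibrils can keep their strand separation yet show no 4.8 Å peak.

Question 2. Is 5.9 Å too short to be a distance between sheets?

Answer. No. Sheets can stack more closely than the usual 8–12 Å. The assignment is tentative, however, because it rests on analogy with few peptide families. Diffraction from aligned samples would test it.

Question 3. What should the student measure and report?

Answer. She should record amide I infrared spectra in D₂O after removing trifluoroacetate, matching concentration, acidity, counterion and age to the X-ray samples. She should also seek fibrils by cryo-electron microscopy and small-angle scattering. A strong, narrow band near 1620 cm⁻¹ plus fibrils justifies "differently packed β-sheets." Without that band, she should consider other conformations. Until then, she should write "different packing, possibly sheet stacking, with β-sheets not excluded."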